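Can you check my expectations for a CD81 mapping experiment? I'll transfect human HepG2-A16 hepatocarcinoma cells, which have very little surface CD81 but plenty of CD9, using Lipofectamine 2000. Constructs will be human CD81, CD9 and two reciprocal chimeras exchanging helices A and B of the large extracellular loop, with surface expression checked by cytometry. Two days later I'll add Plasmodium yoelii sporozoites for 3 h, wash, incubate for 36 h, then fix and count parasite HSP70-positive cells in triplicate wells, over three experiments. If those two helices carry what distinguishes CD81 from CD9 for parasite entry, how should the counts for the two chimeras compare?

Lipofectamine can stress cells and perturb membranes, which matters because CD81-dependent entry is sensitive to membrane organization. However, two days of recovery and the same treatment for every construct make it unlikely to reverse the comparison. The wash and subsequent incubation favour counting productive infections over sporozoites that merely traversed cells.

The human line would mislead you if it lacked something else P. yoelii needs, but human CD81 makes HepG2-A16 permissive, and your wild-type construct checks that directly. Its abundant CD9 does not substitute for CD81.

That CD9 does affect your cytometry. Many antibodies recognize the variable part of the loop outside helices A and B, so the CD9-backbone chimera may be missed by anti-CD81 and obscured by endogenous signal with anti-CD9. Check the epitopes and compare with mock-transfected cells before calling it poorly expressed. Staining separate wells keeps blocking antibodies out of the infection assay.

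With both chimeras at the surface, CD9 carrying CD81 helices A and B should give many more HSP70-positive cells, plausibly approaching wild-type CD81. CD81 carrying CD9 helices A and B should give counts near the CD9 background.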